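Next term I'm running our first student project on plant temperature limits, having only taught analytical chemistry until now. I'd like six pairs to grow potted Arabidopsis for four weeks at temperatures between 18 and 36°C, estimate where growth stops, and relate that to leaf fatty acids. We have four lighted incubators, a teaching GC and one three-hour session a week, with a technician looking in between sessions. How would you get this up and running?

I'd run the incubators at 18, 24, 30 and 36°C, with every pair keeping plants in all four and pooling their data. Keep the hottest at 80% relative humidity or more, where 36°C is about the limit for leaf growth. Drier air can stop growth several degrees earlier, probably through water stress, so students would underestimate the limit. The exact humidity needed is uncertain, so pilot it this term, and use 33 or 34°C instead if nothing survives in humid air.

1. Three weeks before class, chill Col-0 seed on damp compost for three days, then grow at 22°C. Thin to one per pot, allowing three pots per pair per temperature, plus spares.
2. Match the incubators at about 120 µmol photons per square metre per second, with 10-hour days to delay flowering. Log temperature and humidity at plant height in each. Aim for roughly 40, 60, 70 and 80% humidity respectively, so the air is similarly drying. Add a humidifier or vented covers if needed, then recheck the temperature.
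3. Have the technician check water and humidity daily in the warm ones, including weekends.
4. Photograph rosettes weekly with a ruler, measure area in ImageJ, and plot relative growth rate against temperature.
5. Freeze expanded leaves after four weeks, ideally at minus 80°C. Fatty acids take over a week to adjust, so sample earlier only as a backup.
6. Heat about 50 mg of leaf in methanol with 2.5% sulfuric acid at 80°C for an hour, add saline and extract into hexane. Run on a wax column against a FAME standard, between sessions.

Expect 16:3 and 18:3 to fall with warming. Commercial mixes often lack 16:3, so identify it during the pilot. Keep those pilot extracts as a backup, and have students report humidity with their estimate and discuss why one incubator per temperature limits their conclusions.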